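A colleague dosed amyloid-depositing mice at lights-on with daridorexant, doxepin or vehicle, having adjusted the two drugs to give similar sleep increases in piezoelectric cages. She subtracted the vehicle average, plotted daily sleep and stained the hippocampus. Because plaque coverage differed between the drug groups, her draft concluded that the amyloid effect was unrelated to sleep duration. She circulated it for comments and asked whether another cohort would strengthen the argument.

Matching drugs on piezo sleep and then comparing plaques is the customary approach, but it assumes that the cages err equally under both drugs. They detect stillness and regular breathing, which an awake mouse sedated with doxepin can also show. Her doxepin group may have slept less than the other drug group, and another cohort would only estimate the biased totals more precisely.

A modest error is enough. For a true sleep fraction S, measured sleep equals sensitivity × S + (1 − specificity) × (1 − S). In an animal that sleeps half the day, losing eight percentage points of specificity creates about an hour of false sleep, which can rival a drug's entire apparent effect.

She should put the effort into four steps.

1. Implant a subset for EEG/EMG and record under vehicle and each drug, ideally in the piezo cages, keeping her doses and lights-on schedule. A crossover needs washout and a balanced order.
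2. Score wake, NREM and REM hour by hour, with separate light and dark summaries. Added piezo sleep during the active phase suggests sedation, although its absence does not validate the match.
3. Define bias as piezo minus EEG sleep for each treatment and phase. Recover the true gain by subtracting (drug bias − vehicle bias) from the piezo gain.
4. Compare daridorexant directly with doxepin on EEG total and NREM sleep. If the confidence intervals allow differences that are substantial relative to the gain, the match is unconfirmed and she should adjust doses using EEG.

Evidence on the size of this bias is limited, so she needs her own measurements. For now, the draft should say that plaques differed despite similar piezo estimates, leaving more true sleep, different architecture and sleep-independent actions open. A confirmed match would let her argue that duration alone is insufficient, although depth might still differ.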